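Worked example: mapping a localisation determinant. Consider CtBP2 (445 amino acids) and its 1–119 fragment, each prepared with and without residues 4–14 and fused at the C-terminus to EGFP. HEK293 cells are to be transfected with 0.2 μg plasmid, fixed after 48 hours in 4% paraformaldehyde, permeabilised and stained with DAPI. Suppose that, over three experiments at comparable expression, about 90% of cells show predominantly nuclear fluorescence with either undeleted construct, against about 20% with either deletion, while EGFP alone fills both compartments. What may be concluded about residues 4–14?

EGFP, at about 27 kDa, diffuses through nuclear pores and fills both compartments, so predominantly nuclear fluorescence requires the attached protein to promote import or retention. The 1–119 fusion, at roughly 40 kDa, is small enough that it might also enter passively. Diffusion alone, however, would spread it through the cell without concentrating it in the nucleus, and its deleted partner is almost the same size. The full-length fusion, at roughly 76 kDa, also shows the same dependence on the deleted residues. Passive entry therefore cannot account for the difference.

Within each pair, the tag, fixation and expression level are comparable, and removing eleven residues lowers the proportion of cells with predominantly nuclear fluorescence from about 90% to about 20% over three experiments.

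We may conclude that residues 4–14 are required for efficient nuclear accumulation of CtBP2 in HEK293 cells. The first 119 residues are sufficient to concentrate EGFP in the nucleus, and they too depend on this short segment to do so.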